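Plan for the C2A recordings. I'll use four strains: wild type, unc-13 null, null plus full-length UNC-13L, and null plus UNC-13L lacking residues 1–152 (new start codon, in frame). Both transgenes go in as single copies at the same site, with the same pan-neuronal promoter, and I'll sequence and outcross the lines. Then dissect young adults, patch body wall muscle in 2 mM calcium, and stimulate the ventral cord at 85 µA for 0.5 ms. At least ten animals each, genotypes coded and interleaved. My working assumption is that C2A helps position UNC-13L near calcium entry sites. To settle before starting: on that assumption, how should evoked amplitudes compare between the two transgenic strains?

From a primed vesicle's position, your stimulus produces a brief calcium signal that falls steeply over tens of nanometres from each open channel. UNC-13L lacking C2A keeps its MUN domain and should still prime vesicles, but on your assumption they will sit farther from the channels, see less calcium and be less likely to fuse.

One concern is that terminals bathed in 2 mM calcium might release so strongly that the difference is hidden. That would require even the displaced vesicles to see nearly saturating calcium. Some compression is plausible, but the steep spatial gradient makes complete masking unlikely. The worms also develop with the deletion, so they could compensate or accumulate a different amount of protein. Your matched single-copy insertions remove the main source of unequal expression, and compensation would have to restore nearly all the lost fast release to erase the difference, which there is no particular reason to expect.

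I would expect smaller evoked amplitudes with the C2A deletion than with full-length UNC-13L. The full-length strain should be near wild type, and the deletion should give a partial rescue, well above the almost silent null. Release may also be slower, so the peak could fall more than the total charge. Your plan tests that prediction as it stands. If you later want to attribute the drop to release probability, a preserved hypertonic sucrose response would show that the primed pool remains intact.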